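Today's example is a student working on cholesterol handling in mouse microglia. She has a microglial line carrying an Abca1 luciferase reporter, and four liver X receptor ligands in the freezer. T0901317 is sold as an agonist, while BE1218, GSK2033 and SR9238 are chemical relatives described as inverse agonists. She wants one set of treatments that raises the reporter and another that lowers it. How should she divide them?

She should let her microglia decide, because neither a label nor a shared scaffold fixes direction. On limited evidence from astrocytoma cells, BE1218 partially activates an ABCA1 reporter, whereas GSK2033 and SR9238 suppress it. Pool them, and opposite effects could cancel.

So she runs concentration-response curves in her own medium and calculates 100 × (compound − vehicle)/(T0901317 maximum − vehicle). At her working concentration, positive means inducer and negative means suppressor, provided the difference exceeds replicate error. Recruitment of the coactivator SRC1 to LXRβ can support an inducer assignment, but the cells settle it.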